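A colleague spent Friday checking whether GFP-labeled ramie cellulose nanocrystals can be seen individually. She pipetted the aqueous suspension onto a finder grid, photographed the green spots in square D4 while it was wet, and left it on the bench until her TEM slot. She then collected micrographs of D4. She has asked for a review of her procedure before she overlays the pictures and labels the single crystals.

The weak step is the wait on the bench. Drying relocates and clumps crystals, so the overlay could pair spots with the wrong objects. She should repeat the preparation in 1% gelatin, which anchors dispersed crystals while keeping them fluorescent and visible in TEM.

The recipe is equal masses of 2% gelatin and 0.002 mg/mL crystals, held at 45 °C for 15 minutes and cooled to room temperature. She should deposit 5 µL, wait 2 minutes, blot and capture fluorescence promptly. TEM follows on the dried, unwashed, unstained grid, and a match counts only if the surrounding pattern also agrees.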